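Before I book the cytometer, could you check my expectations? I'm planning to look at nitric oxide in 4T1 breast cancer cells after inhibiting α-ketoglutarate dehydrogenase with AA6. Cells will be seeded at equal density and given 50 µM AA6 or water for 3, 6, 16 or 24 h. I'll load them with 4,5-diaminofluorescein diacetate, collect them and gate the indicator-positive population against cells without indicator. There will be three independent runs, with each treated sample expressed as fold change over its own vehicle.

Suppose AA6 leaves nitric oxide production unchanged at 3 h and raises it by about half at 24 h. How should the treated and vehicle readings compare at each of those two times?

If this experiment gave a misleading answer despite clean unstained controls and consistent vehicles, the fault would probably lie between dye loading and the reported number. Cells without indicator reveal autofluorescence, but say nothing about how much dye each sample takes up, cleaves and retains.

AA6 could alter those steps, or change the oxidative chemistry that converts the dye into its fluorescent triazole, since the dye reacts with oxidation products of nitric oxide. To erase a 50% rise, however, treatment would have to cut the signal per unit of nitric oxide by about a third. To create a comparable false rise at 3 h, it would have to increase that signal by half. Nothing given suggests changes so large in viable cells loaded identically. Smaller shifts are plausible and would affect the size of the result more than its direction. A nitric oxide synthase inhibitor would help confirm the source of any increase.

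The other vulnerable step is the gate. Basal nitric oxide and the dye's weak background fluorescence may put most loaded vehicle cells above the unstained threshold. If 90% were already positive, the percentage could rise by only about 1.1-fold, however much brighter the cells became. Percentage positive is therefore not a proportional measure. This is readily handled in the same acquisition by taking the median fluorescence of all live single cells and subtracting the matching unstained value.

Treated and vehicle readings should be about equal at 3 h, giving a fold change near 1. At 24 h, the treated cells should be brighter, with an intensity ratio approaching 1.5, probably somewhat less because part of the dye signal is independent of nitric oxide. The dye reports production during the loading and labelling period, so that interval should be the same for every sample.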